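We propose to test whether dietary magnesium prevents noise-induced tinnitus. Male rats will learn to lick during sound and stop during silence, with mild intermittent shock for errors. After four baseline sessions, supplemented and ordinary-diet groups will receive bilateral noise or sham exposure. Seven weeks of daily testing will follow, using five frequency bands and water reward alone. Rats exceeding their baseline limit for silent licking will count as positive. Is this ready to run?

Not until we have considered one difference between the phases: the standard is set while errors have a cost, and applied when they have none. Learned restraint fades once its consequence disappears, because each unpunished lapse teaches the animal that holding back is unnecessary. The score then rises with no change in perception.

Here the restraint is pausing during silence, and its only penalty ends at exposure. Even shams can be expected to cross the baseline cutoff, possibly at the first test. So would any rat that magnesium had protected. Both diets would show a high incidence, and you could discard a supplement that works.

Please keep the training shock throughout testing, in every group. One might fear that this teaches rats to treat tinnitus as silence, but tinnitus-like licking can survive limited punishment while shams stay suppressed for weeks. Use the lowest one-second shock that breaks each rat's spout contact, typically 0.25–0.75 mA, and spare the first two seconds of silence. Shock no more than half of silent licks, with caps of two per preceding band and ten per session. Fix these settings before baseline, leave them unchanged after exposure, and compare the diets on consistent positives in weeks five to seven.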